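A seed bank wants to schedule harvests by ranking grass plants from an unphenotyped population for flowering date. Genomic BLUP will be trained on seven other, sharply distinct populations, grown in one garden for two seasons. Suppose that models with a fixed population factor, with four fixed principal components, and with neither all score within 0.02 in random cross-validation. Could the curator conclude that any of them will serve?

Begin by comparing the test with the task. Each test plant has members of its own group in training, whereas the plants to be scheduled have none. A model can lean on such relatives to make up for weaknesses that emerge once they are gone.

Two weaknesses probably matter here. The factor throws away differences between populations that carry information about allele effects, and the components have unshrunk slopes that may mislead in new territory. Thus the tie could conceal a poorer ordering, and early plants might shed their seed before anyone visits.

Equivalence has not been shown. Within an unseen population, a factor can commonly take several hundredths off the correlation, while components, though often harmless, can take off several tenths. Not all laboratories find these penalties, so the curator should measure them. She should drop each of the seven populations in turn, refit all three models, and score them within the dropped population, noting both average and worst losses. Unless a correction wins consistently, she should schedule from the model whose only fixed effect is the intercept.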